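Vessel-tracing software is meant to count the branches in a network of blood vessels. Trained on chick membranes and eye photographs, then given fluorescent skin images, it can draw one thick vessel as a mesh of thin ones, perhaps because the width is unfamiliar. The count comes out far too high.

Any rule can carry the dimensions of its original examples into places where they no longer hold.

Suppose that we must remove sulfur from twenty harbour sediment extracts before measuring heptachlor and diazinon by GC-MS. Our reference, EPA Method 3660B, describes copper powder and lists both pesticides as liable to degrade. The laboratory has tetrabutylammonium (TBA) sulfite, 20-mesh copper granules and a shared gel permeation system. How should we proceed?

The available guidance describes a material of another size, and borrowed guidance makes new cases seem like old ones. Powder corresponds to the training images, and granules to the unfamiliar vessel. We would predict too much loss and needlessly reject copper.

Coarse granules, probably because they expose less surface, return about 80–90% of these pesticides from solvent, and are at least as gentle overall as TBA sulfite. Activate them with concentrated hydrochloric acid, then rinse three times each with water, methanol and dichloromethane. Add half-teaspoon portions until fresh copper stays bright, and refrigerate overnight. Before treating all twenty, confirm recovery and sulfur removal in a spiked sediment extract.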